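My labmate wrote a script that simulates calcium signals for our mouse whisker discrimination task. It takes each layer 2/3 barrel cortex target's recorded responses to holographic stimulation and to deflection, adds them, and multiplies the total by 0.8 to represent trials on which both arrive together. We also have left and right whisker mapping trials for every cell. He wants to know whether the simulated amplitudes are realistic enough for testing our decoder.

The blanket multiplier shrinks the very cells that carry the whisker signal. Targets driven well by the contralateral whiskers reach roughly their full sum, while net suppression falls on untuned and ipsilateral-preferring targets. He should classify cells from the mapping trials and delete the 0.8. For the well-driven group, simulate light response plus whisker response. For the others, subtract about 0.1 ΔF/F from that sum. Because this amount is provisional, he should record interleaved separate, combined and blank trials and measure each group's shortfall before trusting the decoder test.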